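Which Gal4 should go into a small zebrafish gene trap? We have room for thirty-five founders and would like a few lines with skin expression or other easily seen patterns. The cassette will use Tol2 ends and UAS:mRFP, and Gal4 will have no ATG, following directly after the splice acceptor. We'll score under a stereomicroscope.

Best answer. Without an ATG, your activator is made only as part of another protein, in that protein's quantities. Advice to use a gentler version of something usually assumes there will be too much of it. When there is little, the gentler version may give no visible response.

That is probably why Gal4-FF does badly in these traps. The evidence is from one backbone, but allow for a threefold loss or worse, which could leave your thirty-five founders yielding nothing.

Use Gal4-VP16. Although it is toxic when overexpressed, even bright fusion lines appear healthy. Before raising fish, test any milder candidate against it, injecting 25 pg of plasmid with and without 25 pg of transposase mRNA. Image on day three at fixed settings, and redesign anything dimmer. Raising the brightest 20–30% of Gal4-VP16 embryos should give you around five lines in total.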